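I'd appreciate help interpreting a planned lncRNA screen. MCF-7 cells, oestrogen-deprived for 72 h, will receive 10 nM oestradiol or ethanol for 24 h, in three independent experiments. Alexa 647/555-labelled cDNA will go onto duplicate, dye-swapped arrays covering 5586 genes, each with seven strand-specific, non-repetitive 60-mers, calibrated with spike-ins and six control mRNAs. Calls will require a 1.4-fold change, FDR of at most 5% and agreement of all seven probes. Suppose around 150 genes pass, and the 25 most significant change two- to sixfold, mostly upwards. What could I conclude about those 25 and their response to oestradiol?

The array measures labelled cDNA bound to each probe, and thus relative steady-state RNA abundance. If no lncRNA responded, ratios would cluster around one, and dye bias would not follow the treatment through the swap. Cross-hybridization to an induced mRNA could mislead one probe, but is very unlikely to move seven non-repetitive 60-mers together by two- to sixfold.

Overlapping transcription could move all seven, for example when a lncRNA lies within an intron of an induced gene on the same strand. That warrants checking individual loci, but is unlikely to explain most of the list. Oestradiol also returns deprived MCF-7 cells to the cycle by 24 hours, so some changes will probably be secondary to proliferation or induced transcription factors. These remain real responses, although their mechanism is open.

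The 25 can therefore be regarded as high-confidence oestradiol-responsive transcripts, mostly induced, under these conditions. Most should confirm in direction by strand-specific RT-qPCR on fresh RNA, although the fold changes may differ. The screen does not establish direct receptor regulation or a role in growth. An early time course, fulvestrant blockade and nearby ERα binding would address regulation, while knockdown would test function.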